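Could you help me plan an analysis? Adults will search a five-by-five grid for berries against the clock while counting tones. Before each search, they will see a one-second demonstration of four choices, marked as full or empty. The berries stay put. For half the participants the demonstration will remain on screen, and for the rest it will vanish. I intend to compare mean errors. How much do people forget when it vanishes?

Sort your participants before reading that difference as forgetting. With a hidden demonstration, about one adult in seven habitually repeats all of it, empty bushes included. Few do this when it stays visible. These people supply much of the extra error, yet an exact copy means they remembered every location.

Show zero to four full bushes equally often, with identical timing and instructions in both groups. Count full bushes skipped separately from empty bushes revisited. For each person, take the trials showing any empty bush, and mark them as a habitual copier if they repeat all four choices on at least half. This rule exposes the subgroup, although it hasn't been compared with alternatives.

Compare the share of copiers between groups. If they are rare in both, average each error type, but don't assume forgetting, since inaccurate copying escapes the rule. If they are common in either, give their results separately. They may have misread the goal, or may struggle to remember which bushes paid, so keep them in the total too.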